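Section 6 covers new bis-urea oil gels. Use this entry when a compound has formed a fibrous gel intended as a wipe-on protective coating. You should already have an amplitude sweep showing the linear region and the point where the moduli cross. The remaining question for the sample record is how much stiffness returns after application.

Recovery readings probably arise from surviving fibres reconnecting. A gel flowing at 100% strain may therefore heal well, yet stay weak after wiping.

1. Record G′ at a linear strain, because every recovery is a percentage of this baseline.
2. Apply 100% for 3 minutes, then probe for 30, to measure mild recovery.
3. Repeat, adding 100% each time, through 700%, because G″ exceeding G′ does not establish destruction. This endpoint is provisional.
4. Retest both extremes on fresh gel with rough plates, to exclude history and slip.
5. Report both, emphasising 700%, which better represents wiping.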